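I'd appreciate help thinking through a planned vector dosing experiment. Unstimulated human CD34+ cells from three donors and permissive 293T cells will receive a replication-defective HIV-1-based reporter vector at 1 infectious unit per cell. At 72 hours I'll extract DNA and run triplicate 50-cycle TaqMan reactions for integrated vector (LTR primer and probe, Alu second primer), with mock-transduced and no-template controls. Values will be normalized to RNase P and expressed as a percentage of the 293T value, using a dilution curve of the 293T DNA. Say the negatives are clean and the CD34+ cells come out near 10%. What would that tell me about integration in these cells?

It would tell you that the vector does integrate in unstimulated CD34+ cells, reaching roughly a tenth as many integrated copies per genome as in 293T cells at this dose and time.

Alu-LTR PCR does miss proviruses that lie too far from a suitably oriented Alu, and I would worry about that if you were calibrating against a plasmid or a single clone. Your standard, however, is a polyclonal population of integrations in human DNA, so it misses copies in the same way and the loss largely cancels. To create a tenfold gap, the vector would have to land near Alu repeats far less often in CD34+ cells. HIV-1 vectors favour active genes, which tend to be Alu-rich, in both cell types, so any difference should be small beside the one you see.

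RNase P corrects for DNA input, and the dilution curve accounts for amplification efficiency. Report about 10% of the 293T level, with the spread among donors. This is the net yield of entry, reverse transcription, nuclear import and integration together.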